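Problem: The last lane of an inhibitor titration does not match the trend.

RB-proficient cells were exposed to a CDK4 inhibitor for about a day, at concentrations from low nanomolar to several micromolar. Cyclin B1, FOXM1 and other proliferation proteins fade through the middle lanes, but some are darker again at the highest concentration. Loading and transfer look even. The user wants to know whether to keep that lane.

Measure DNA content in cells given vehicle, the most suppressive dose and the highest dose. These proteins reflect where cells have stopped: G1 cells contain little, whereas G2/M cells contain plenty. A dose that also reaches CDK1 or CDK2 can therefore darken bands without restoring division, and discarding the lane would hide a real effect.

Count cells and measure RB phosphorylation at the same doses. G1 accumulation with low phospho-RB supports CDK4 inhibition. A rising G2/M fraction with growth still blocked suggests additional targets. If growth recovers, investigate escape or loss of drug exposure.

Next, look up the compound's Ki values across the CDK family and estimate IC50 = Ki × (1 + [ATP]/Km) for each. This is only a rough guide in cells, but even several-hundred-fold selectivity can run out at micromolar doses.

Finally, test an RB-deficient line and a more selective inhibitor. Substantial activity without RB marks doses that cannot be credited to CDK4 alone, although it does not identify the other target. Keep a reproducible lane, and use lower doses for mechanistic work.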